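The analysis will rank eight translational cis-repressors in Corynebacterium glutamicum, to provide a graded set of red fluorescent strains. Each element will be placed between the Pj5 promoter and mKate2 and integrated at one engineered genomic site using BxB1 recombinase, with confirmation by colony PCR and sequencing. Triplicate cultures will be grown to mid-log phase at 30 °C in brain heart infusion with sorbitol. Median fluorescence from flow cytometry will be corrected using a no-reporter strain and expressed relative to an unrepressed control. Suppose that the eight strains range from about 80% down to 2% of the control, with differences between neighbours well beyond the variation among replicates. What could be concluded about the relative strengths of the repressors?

I'll follow the signal from the DNA onward. Each strain has a sequence-confirmed construct at the same site under the same promoter, so copy number and position shouldn't separate them. The transcript can then fold, be translated or be degraded. A repressor that hides the ribosome binding site may also shorten the message's life, but that loss is part of its practical effect on output.

Could neighbouring sequence determine the ranking? The start of mKate2 or the transcribed leader could pair with an element and change its fold, perhaps enough to swap close neighbours with a different gene. Here, though, those sequences are fixed, and they belong to the very strains being sought. Context would limit transfer of the ranking to another construct without making this one an artefact.

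Next, the protein must fold and mature, and some is diluted by growth while still dark. Every strain makes the same mKate2, so under matched aeration and growth that fraction should largely cancel in the ratio. The protein stays inside the cells, and cytometry largely leaves the fluorescent medium out of the measurement. Corynebacterium cells often pass through as pairs, but that should affect all the strains similarly.

Finally, I subtract autofluorescence. This matters most at 2%, where a background error of 1% of the control signal would change the estimate by half. But the no-reporter strain measures that background directly, and neighbours differ by well beyond replicate variation, so I see little threat to the order.

I would conclude that the eight elements form a real, graded series, with the lowest fluorescence marking the strongest repressor. They reduce mKate2 output by about 20% to 98%, or roughly 1.25-fold to 50-fold, giving a 40-fold range across the strains. That ranking holds for this construct and these growth conditions and delivers the intended set.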